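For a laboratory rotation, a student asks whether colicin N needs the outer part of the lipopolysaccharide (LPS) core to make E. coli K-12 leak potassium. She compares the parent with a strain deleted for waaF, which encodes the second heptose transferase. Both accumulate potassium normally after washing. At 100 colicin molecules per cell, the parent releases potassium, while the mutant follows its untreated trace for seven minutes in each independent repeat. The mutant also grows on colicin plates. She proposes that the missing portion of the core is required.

**Question 1. When can a deletion mutant keep a receptor it was expected to lose?**

This can happen when the deleted enzyme only supplies a sugar precursor. A ΔgalU strain, for example, responds to colicin N almost like its parent, plausibly because some glucose still reaches its LPS. Such a strain can look partly protected in growth tests and still lose potassium rapidly.

**Question 2. Does that concern apply to her strain?**

It does not. WaaF itself attaches a backbone sugar. Without the second heptose, the first glucose has nowhere to attach, however much precursor the cell contains. Her mutant also matches its untreated control in the very assay on which her claim rests.

**Question 3. How should she finish the analysis?**

She should proceed as usual, zeroing each trace at addition, subtracting untreated drift and dividing the mutant's initial slope by the parent's across at least three independent runs. A ratio indistinguishable from zero supports her reading. Under these conditions, efflux requires core sugars beyond the first heptose, and ΔwaaF is a sound negative control.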